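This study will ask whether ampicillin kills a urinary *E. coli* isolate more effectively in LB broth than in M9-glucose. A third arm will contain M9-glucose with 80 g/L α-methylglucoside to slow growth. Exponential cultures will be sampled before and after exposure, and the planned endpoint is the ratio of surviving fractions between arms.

The conventional analysis compares LB colony counts, which confuses killing with failure to recover. For at least one uropathogenic strain, plates miss about 98% of ampicillin survivors from M9-glucose but agree with imaging when this additive is included. Its fewfold protection thus appears as several hundredfold. Plates also suggest more killing than imaging in LB-grown cultures, although that evidence compares colony loss with lysis.

We will therefore measure most probable number (MPN) in every arm. Washed cells will be diluted serially in 48-well plates, 50 µL into 450 µL of the arm's antibiotic-free medium, in triplicate. Incubation will be humidified and initially set at several hours plus 28 doublings. A three-tube table will convert positive wells into counts.

The same samples will also go onto LB agar. Pretreatment discrepancies will be resolved first, and gaps of tenfold or more after treatment will be confirmed in independent cultures. Because MPN carries about fivefold error, borderline comparisons will receive extra wells. Unless all three arms agree with plates within that margin, every endpoint will use MPN.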